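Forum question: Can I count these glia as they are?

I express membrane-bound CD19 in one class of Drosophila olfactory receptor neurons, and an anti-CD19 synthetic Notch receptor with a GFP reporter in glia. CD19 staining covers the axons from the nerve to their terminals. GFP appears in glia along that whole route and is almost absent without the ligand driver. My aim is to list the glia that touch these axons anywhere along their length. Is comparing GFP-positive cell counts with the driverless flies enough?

Best answer: Yes, that comparison suits your question.

This system misleads people when they read the reporter as proof of a synapse. A ligand fused to neurexin can look convincingly concentrated at active zones and still label non-partner neurons, probably because leftover ligand activates receptors at other contacts. For synaptic mapping, you would start with synaptobrevin or syndecan fusions and choose between them by testing against known non-partners. Experience differs between labs, so anyone mapping synapses should run that test in their own circuit.

You, however, are asking which glia touch the axons anywhere. A glial cell activated by an axon shaft is a correct answer, and ligand spread along the axon is just what you need. Concentrating it at synapses could make you miss cells.

Keep your construct. Image experimental and driverless flies with the same settings, count GFP-positive glia per antennal lobe and nerve, and report both counts. Stain for the receptor before calling any glial type uncontacted. Describe the positive cells as glia in contact with these axons.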